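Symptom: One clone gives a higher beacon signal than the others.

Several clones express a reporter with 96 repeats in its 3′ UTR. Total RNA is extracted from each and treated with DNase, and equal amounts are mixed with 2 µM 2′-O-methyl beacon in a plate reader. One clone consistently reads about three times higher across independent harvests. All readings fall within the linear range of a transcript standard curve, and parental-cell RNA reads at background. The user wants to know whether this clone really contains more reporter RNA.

Accept the higher reading and quantify it from the standard curve in the normal way. Subtract the probe-only blank, convert fluorescence to transcript amount, divide by the mass of input RNA, and average across harvests. Report the clone as having about threefold more reporter RNA per unit of total RNA, with the spread between preparations.

A high value deserves more suspicion when the beacon has been electroporated into live cells. There, concentrations of around 1.6 µM and above can cause some lines to accumulate extra target message and protein. The remedy in that setting is to reduce loading to where detection first plateaus and to confirm expression against mock-loaded cells.

In this assay, the beacon first touches the RNA after extraction. The well contains no cells to accumulate transcripts, so neither a loading titration nor a mock electroporation is called for. The parental control argues against nonspecific opening, and the linear standards show that the probe is not limiting. Keep the concentration at 2 µM and continue ranking the clones.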